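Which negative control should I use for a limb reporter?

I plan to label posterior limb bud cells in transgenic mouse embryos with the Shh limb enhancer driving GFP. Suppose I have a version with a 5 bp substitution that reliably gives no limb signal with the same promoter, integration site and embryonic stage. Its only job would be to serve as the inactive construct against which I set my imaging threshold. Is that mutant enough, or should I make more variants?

That mutant is enough.

Extra variants matter when someone takes a silent mutant to mean that the enhancer requires activating input at the altered site. In mouse reporters of this enhancer, small substitutions can abolish expression even though cutting away the region that contains them leaves appreciable activity. A claim about the site's role would call for truncations, followed by inversions and mutations of neighboring sites if the results conflicted.

You, however, only need a construct that is off in this particular assay. Its reason for being off has no bearing on your threshold, and you have specified that it is reliably silent with your promoter, integration site and stage. Set it up in the ordinary way.

1. Sequence both constructs to confirm that they differ only by the 5 bp substitution. The control should have an intact promoter and GFP coding region, so that it reflects any background they contribute.

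2. Genotype the embryos and confirm correct integration. A dark embryo without the transgene tells you only about autofluorescence.

3. Collect active and control embryos at matched stages, and handle them together. Tissue thickness and fixation both affect background.

4. Choose illumination, exposure and gain so that the active reporter does not saturate the detector, and keep those settings for every sample.

5. Measure the same posterior region in several control embryos. Set the threshold just above their range, and apply it unchanged to the embryos carrying the active enhancer.

6. Include controls in each imaging session, so that drift in the instrument does not change which cells count as labeled.

In your methods, describe the construct as an enhancer variant that is inactive in this reporter assay, which is all that your experiment relies on. Use the mutant you have and go ahead with the labeling.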